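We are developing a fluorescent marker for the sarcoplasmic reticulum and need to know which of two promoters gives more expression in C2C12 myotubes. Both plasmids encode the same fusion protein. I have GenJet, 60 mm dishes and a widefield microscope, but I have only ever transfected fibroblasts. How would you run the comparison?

Keep the myoblasts attached during transfection and start differentiation that same day. GenJet's suggested suspension procedure yields sparse, small myotubes, so both promoters could look weak.

Plate 600,000 cells per dish and let them reach roughly 95% confluence. Give 5 µg plasmid and 20 µL GenJet 15 minutes at room temperature in 500 µL serum-free DMEM. Swap the culture medium for a further 500 µL of serum-free DMEM, just covering the cells, and add the complexes dropwise. Following 20 minutes at 37°C, top up with 5 mL warm growth medium.

About 3.5 hours later, wash with PBS. Feed daily from then on with 5 mL DMEM containing 2% horse serum, 1 µM insulin, 25 mM HEPES and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.

Around day 7, confirm elongated myotubes and photograph five random fields per replicate dish at identical settings. Compare fluorescent area multiplied by total intensity, and verify by Western blot. Support for this schedule is limited to one myosin fragment, so follow your marker over several days.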